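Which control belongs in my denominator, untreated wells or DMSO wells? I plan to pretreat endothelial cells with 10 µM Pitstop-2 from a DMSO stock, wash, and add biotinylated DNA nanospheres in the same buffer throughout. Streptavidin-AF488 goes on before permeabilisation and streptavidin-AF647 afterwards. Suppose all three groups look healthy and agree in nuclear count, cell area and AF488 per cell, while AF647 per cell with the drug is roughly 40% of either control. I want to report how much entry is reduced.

Use the DMSO wells and make the ordinary comparison. They share the solvent and handling of the treated wells, so the drug is the only difference.

There would be more to do if your surface stain had dimmed. Inhibitor pretreatment can lower the surface signal of DNA nanostructures on endothelial cells, and a fall in uptake may then overstate the effect on entry. Your AF488 channel measures those surface particles, and it is unchanged on healthy cells of the same number and size. You can therefore proceed as follows.

1. Use images acquired with the same settings for a given channel across all groups, and subtract the background measured in stained cells that received no particles.

2. For each well, divide the total internal AF647 signal by the number of nuclei. Calculate it per cell area as well. With equal cell sizes, the two versions should tell the same story.

3. Average the replicate wells within each experiment, keeping the drug, DMSO and untreated groups separate.

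4. Divide the Pitstop-2 value by the DMSO value from the same experiment. Keep this comparison within AF647, because its intensity is not on the same scale as that of AF488.

5. Calculate the percentage reduction as 100 × (1 − that ratio). Your supposed ratio of 0.4 gives 60%.

6. Summarise the reduction across independent experiments and show its spread. Include the AF488 values relative to their own DMSO control, along with the cell counts, so that readers can see what supports your interpretation. Show the untreated wells as a check on the solvent.

You do not need to adjust for binding or run additional particle concentrations. With the readings you describe, report that Pitstop-2 reduced nanosphere entry by about 60% relative to DMSO.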